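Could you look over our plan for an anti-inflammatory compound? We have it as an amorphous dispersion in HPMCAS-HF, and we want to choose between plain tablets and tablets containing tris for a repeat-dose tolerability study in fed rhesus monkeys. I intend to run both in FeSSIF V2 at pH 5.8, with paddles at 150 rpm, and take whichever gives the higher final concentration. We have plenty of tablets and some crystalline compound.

Make pH the main variable. HPMCAS-HF tablets can look excellent at 5.8 and yet do no better than crystals at 5.0–5.5, so your comparison could miss the most important difference between them.

Run both tablets and the crystalline compound at pH 5.0, 5.5, 5.8 and 6.0, all at 37 °C. Slow the paddles to 75 rpm. Tris can extend enhanced release to a lower pH, but it can also leave tablets gelled and slow to release, which 150 rpm can hide. Record the whole time course for that reason.

For a reference, stir excess crystals in each medium for 48 hours at 37 °C, ultracentrifuge, and assay the supernatant. Load about twice this concentration and report every reading as a multiple of it.

Where a dispersion falls off and the crystals do not, look at its residue under the microscope and prioritize animal dosing. Better release with tris has yet to be tied to better fed absorption, so make your choice after giving both tablets, matched in dose, to fed and fasted monkeys.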